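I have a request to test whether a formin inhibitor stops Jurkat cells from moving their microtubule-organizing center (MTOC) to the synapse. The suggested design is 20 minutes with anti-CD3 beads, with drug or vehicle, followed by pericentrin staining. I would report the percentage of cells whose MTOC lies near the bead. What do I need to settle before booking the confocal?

A quick percentage could count swallowed beads as polarized synapses. Jurkat cells can engulf these beads, and distance won't tell me which side of the membrane a bead is on. The evidence for efficient uptake is only a passing observation, but I have nothing showing that it is rare in our cells. To keep beads, I would need to show rare, similar uptake in both arms by labeling exposed bead antibody before permeabilization.

Glass cannot be engulfed, so I'll start there. I'll coat chambers with 25 µg/ml anti-mouse IgG for an hour at 37°C. For each arm, 1 × 10^5 cells get 1 µg/ml UCHT1 anti-CD3 for 20 minutes on ice, then 15 minutes in the chamber at 37°C, then warm 4% paraformaldehyde for 20 minutes.

After staining, I'll score every cell in stacks from random fields, at least 70 per arm. A polarized MTOC must be centered and at the glass in xz and yz. Any cutoff will come from cells on non-activating adhesive glass. Since the drug might alter spreading, I'll also report MTOC height over cell height.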